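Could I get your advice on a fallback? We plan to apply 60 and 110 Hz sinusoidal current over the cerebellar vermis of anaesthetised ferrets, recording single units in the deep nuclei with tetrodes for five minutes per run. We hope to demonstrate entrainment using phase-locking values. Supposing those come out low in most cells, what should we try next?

Before changing the experiment, I'd ask whether your statistic is averaging over distinct groups. A mixture can look like a feeble, uniform effect even when part of it is highly organised. When people must search for rewards from memory of a demonstration, some reproduce every choice, even the bad ones. Nobody knows why, but averaged with everyone else, their exact recall looks like forgetting.

Your groups would be spikes within one cell. The deep nuclei collect output from folded cortex, whose differently oriented Purkinje cells are probably excited on opposite half-cycles. In rat thalamus, further downstream, cerebellar stimulation often produces two opposite firing peaks, especially at the frequencies that entrain best, and these cancel in the locking value. For ferret nuclei this is only a suspicion, but you could mistake success for failure and raise the current needlessly.

So reanalyse first. Draw phase histograms for every cell at both frequencies, recompute locking with each phase doubled, and judge responsiveness from whichever value is larger. A cautious threshold is 4.2/√N, with N the number of spikes. If my suspicion is right, you should see peaks half a cycle apart and a significant doubled value exceeding the ordinary one. Before accepting that, check that spikes aren't simply being lost at both extremes of the current.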